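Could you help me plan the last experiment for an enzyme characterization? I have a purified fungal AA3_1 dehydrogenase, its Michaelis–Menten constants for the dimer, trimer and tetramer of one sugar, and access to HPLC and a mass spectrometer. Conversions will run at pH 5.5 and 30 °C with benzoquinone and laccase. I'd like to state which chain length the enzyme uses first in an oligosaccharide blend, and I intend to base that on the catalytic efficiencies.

Base that statement on the blend itself, sampled while the reaction is under way. One member of this family, TmXdhA, favors longer chains in mixtures more than its constants predict, even among sugars that it converts at similar speeds separately. That is established for linear chains of two to four residues. Your enzyme needs its own measurement.

1. Prepare triplicate 250 µL reactions containing all three sugars at 5 mM each, with 0.2 mM benzoquinone in 10 mM ammonium acetate, pH 5.5. These tubes answer your question.

2. Prepare matching triplicates of each sugar alone. They show what changes on mixing, and shorter sugars appearing in the tetramer tubes will reveal hydrolysis. Include a blend without dehydrogenase to catch unrelated losses.

3. Give each single sugar 1.25 mU dehydrogenase and 3.75 mU laccase, which regenerates the benzoquinone. Give the blend 3.75 mU and 11.25 mU, respectively.

4. Shake at 400 rpm and 30 °C. Withdraw aliquots at 1, 3, 7 and 24 hours, and stop each promptly, for example by removing the enzymes through ultrafiltration.

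5. Resolve all three sugars and their aldonic acids by hydrophilic interaction chromatography with evaporative light scattering detection, calibrated for each compound. Avoid quantifying from mass spectrometry peak ratios, which overestimate conversion.

6. Compare the sugars in partly converted samples. Once everything is oxidized, the order is invisible, so sample earlier if your enzyme is fast.

7. To decide whether the constants are usable for later planning, react equal amounts of dimer and tetramer to about half conversion, with the same controls. From each fraction converted, f, calculate ln(1−f_tetramer)/ln(1−f_dimer), and compare it with the corresponding kcat/KM ratio.

Agreement with narrow errors lets you use the constants for that pair under those conditions. A difference beyond both errors, without hydrolysis, shows a mismatch but does not explain it. In that case, report the order seen in the blend and plan conversions from its time course.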